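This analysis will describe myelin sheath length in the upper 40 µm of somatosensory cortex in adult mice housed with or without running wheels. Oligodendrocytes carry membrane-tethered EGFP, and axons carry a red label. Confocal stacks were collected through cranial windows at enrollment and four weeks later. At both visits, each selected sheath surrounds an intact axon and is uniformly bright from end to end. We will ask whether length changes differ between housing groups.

Lengths will be traced directly from the existing confocal stacks. Confocal imaging can understate length after axon loss, when a sheath may become bright pieces joined by membrane faint enough to need two-photon detection. Here the axons are intact and the superficial sheaths remain evenly fluorescent, so that source of error is absent.

We will therefore align the two visits using neighboring structures, measure each sheath from tip to tip, and calculate 100 × final length / enrollment length. Housing groups will be compared with sheaths nested within mice.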